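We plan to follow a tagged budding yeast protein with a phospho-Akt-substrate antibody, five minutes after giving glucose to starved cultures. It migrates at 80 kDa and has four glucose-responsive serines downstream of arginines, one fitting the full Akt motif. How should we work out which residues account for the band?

Your candidates differ in how well they fit a template. Strict screening in that position loses real but less conspicuous cases, as when a mass spectrometry filter keeps a metabolite's strongest ion and drops the weak ones needed to calculate its mass. Screening by motif could likewise drop three contributing serines and leave you crediting everything to one.

These antibodies can detect PKA-type sites without the −5 arginine. The mutant evidence is narrow, so for your yeast protein this is a suspicion, but plan for the band to survive one substitution. Compare wild type, four singles and combined mutants, including the quadruple, before and after glucose, normalised to recovered protein. Induction that persists in the consensus mutant but disappears with further substitutions would settle it.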